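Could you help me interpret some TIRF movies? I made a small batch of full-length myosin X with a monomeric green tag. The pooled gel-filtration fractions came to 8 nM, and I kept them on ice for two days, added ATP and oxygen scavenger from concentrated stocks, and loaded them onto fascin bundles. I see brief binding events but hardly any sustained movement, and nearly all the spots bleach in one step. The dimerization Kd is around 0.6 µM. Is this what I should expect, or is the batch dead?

Calculate the equilibrium dimer fraction at the concentration you imaged. With C = 8 nM and Kd = 600 nM, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), or about 7.8 nM. Only 2–3% of the chains are paired, and autoinhibition will keep some of those from moving.

That calculation can underestimate activity when protein has just been diluted from a stock well above Kd, because existing dimers may survive into the recording. Your pool was already at 8 nM, stayed there for two days and went in essentially undiluted. There was no concentrated stock to supply extra dimers, so the ordinary calculation applies, and faster loading would gain you nothing.

Rare runs and mostly single-step bleaching are what you should expect from this largely monomeric sample. They do not show that the heads are damaged. To test that separately, capture the protein on a coverslip and look for ATP-dependent actin gliding. For frequent processive runs, you will need a much more concentrated preparation.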